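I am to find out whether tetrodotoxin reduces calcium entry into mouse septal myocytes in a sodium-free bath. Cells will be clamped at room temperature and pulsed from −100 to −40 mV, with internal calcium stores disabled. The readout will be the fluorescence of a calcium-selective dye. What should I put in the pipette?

I would normally use 120 mM caesium. That is a lot of a supporting ingredient, enough for a minor property to matter. I remember that concentrated ascorbate, meant to assist sulfide release from proteins, inexplicably lowers the yield in hot alkali.

Caesium escapes through cardiac sodium channels, and its outward current can cancel the inward calcium current in a tetrodotoxin subtraction. It may well escape here. To mislead me, though, it needs a readout that adds charges together. My dye reports calcium, and the clamp fixes the voltage, so departing caesium cannot cancel the signal.

I will use the ordinary caesium solution, with dye replacing EGTA, and compare fluorescence during identical pulses before and after 10 µM tetrodotoxin.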